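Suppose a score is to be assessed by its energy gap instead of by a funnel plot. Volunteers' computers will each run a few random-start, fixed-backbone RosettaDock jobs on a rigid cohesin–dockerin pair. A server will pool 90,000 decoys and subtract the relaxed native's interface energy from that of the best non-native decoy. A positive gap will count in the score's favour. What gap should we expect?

Write the measured gap as G = E(best rival found) − E(native). The best rival found cannot lie below the best that exists, so for a given native energy, incomplete searching can only inflate G. Random starts can leave the deepest false funnels almost unsampled, so G may be positive when the true gap is negative.

A stronger search tightens this upper bound, though it may still miss basins. Generate rivals with the complete ReplicaDock protocol, or more cheaply with ZDOCK, and refine them identically to the native. Recompute G, and accept a positive value provisionally.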